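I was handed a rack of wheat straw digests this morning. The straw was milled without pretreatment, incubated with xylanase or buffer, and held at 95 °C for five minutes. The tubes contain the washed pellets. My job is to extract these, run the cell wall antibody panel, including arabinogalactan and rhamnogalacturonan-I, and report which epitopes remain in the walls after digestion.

A rushed profile of the liquid from such digests could badly understate arabinogalactan and rhamnogalacturonan-I, since heat probably precipitates the dissolved, protein-linked forms. For that job I would want chilled, clarified, frozen samples, with heated and unheated controls compared.

But I am profiling the pellets, and a short heat stop barely alters the profile of untreated solids. I have no reason to repeat the digests. I will extract the residues as usual, coat equal amounts of sugar, run the panel, and compare the xylanase samples with their buffer controls.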